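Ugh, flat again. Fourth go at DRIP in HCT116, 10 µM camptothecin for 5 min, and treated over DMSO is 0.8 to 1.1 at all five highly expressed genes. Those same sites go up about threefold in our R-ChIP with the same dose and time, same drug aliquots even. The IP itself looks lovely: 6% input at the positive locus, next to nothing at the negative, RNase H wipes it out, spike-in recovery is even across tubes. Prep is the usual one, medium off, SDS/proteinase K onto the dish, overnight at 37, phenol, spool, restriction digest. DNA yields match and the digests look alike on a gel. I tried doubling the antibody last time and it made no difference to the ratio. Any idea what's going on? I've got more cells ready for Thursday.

My best bet is that immediate lysis is costing you the induced hybrids. SDS denatures trapped Top1 before it reseals the DNA, leaving nicks that probably let nearby hybrids unwind during extraction. R-ChIP fixes them in the cell, and unnicked basal hybrids survive, so your controls still look lovely.

On Thursday, compare immediate lysis with recovery for both DMSO and treated dishes. After the pulse, rinse with warm PBS, add drug-free medium for 15 minutes at 37 °C, then lyse. Gains should reappear, though the interval may need tuning since hybrids can also decay.

There are three other candidates:

- Short, supercoiling-dependent R loops can collapse after deproteinisation and digestion.
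- Your fragments may hide the change. Camptothecin can raise and lower hybrids within one gene, and a fragment already carrying one gains little from another. Map your cut sites against the R-ChIP peaks, and add enzymes to isolate them.
- R-ChIP may amplify the response, since inactive RNase H1 can stabilise hybrids or be recruited differently after damage. Induction by DRIP only in cells expressing it would suggest stabilisation.

If recovery doesn't help, check by K+/SDS precipitation and qPCR that Top1 complexes have cleared. Then split post-recovery lysates between your usual prep and a fast one, with about two hours of proteinase K and three of digestion, checking completion on a gel. Keep the DNA cold between steps and start the IP that day. Give half of each prep the extra enzymes, and retain the RNase H controls. Rescue by speed points to decay, while rescue by finer cutting points to resolution.

If everything stays flat, I'd switch to S9.6 CUT&Tag on lightly fixed cells with an RNase H control, keeping camptothecin present until fixation because trapping reverses within minutes.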